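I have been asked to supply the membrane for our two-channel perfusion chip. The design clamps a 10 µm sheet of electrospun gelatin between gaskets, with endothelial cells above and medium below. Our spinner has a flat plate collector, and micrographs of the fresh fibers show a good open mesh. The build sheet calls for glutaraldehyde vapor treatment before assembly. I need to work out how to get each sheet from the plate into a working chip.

I should spin the gelatin onto roughly 175 µm of polyvinylpyrrolidone (PVP) fibers and crosslink them together, since damp vapor can weld unprotected gelatin shut. The PVP seems to absorb that water, becoming a film without flooding the mesh above. After 90 minutes sealed over 25% glutaraldehyde in the hood, I will clamp the dry stack flat, gelatin toward the cells, and immerse it to remove the PVP before glycine quenching and washing. The benefit is unproven on our collector, so I will compare fiber diameters with and without backing.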